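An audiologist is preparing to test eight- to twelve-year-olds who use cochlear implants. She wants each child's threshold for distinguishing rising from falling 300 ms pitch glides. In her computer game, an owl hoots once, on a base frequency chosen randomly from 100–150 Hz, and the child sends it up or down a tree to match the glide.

Why might steep falls send the owl upward? They start high, and children partly answer by height, even when it is randomized.

How should the game change? Three owls should hoot across one shared frequency range. The first gives a reference, and the others give its copy and reversal in random order. The child picks the one that differs.

How should she find thresholds? She should test widely around 2.5 octaves/s, fit each direction allowing large lapses, and find where the z-transformed accuracies sum to 0.77. Children often plateau too low for stricter criteria.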